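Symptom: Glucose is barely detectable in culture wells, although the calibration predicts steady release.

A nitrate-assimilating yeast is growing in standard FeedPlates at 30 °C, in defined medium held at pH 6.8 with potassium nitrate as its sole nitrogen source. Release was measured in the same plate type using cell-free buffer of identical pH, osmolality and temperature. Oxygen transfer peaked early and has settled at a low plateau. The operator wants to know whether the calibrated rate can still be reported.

Action: Report the calibrated rate. A matched buffer overstates delivery from standard silicone about twofold when the medium contains roughly 20 mM ammonium or more and the buffer has none. Here the nitrogen comes entirely from potassium nitrate, which does not reduce delivery, so the buffer is a suitable stand-in. Calculate glucose supplied as the fitted slope times elapsed time, plus the fitted intercept, within the curve's linear range. Near-zero glucose with a low oxygen transfer plateau means that the yeast is consuming sugar as it arrives, as intended.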